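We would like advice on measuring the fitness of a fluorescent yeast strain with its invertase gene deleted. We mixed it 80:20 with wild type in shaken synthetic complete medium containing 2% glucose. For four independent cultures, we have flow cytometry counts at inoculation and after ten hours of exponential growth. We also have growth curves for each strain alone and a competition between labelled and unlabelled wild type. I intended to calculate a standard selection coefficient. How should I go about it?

The standard calculation suits your experiment.

A large share of non-producers becomes a concern when everyone relies on a secreted enzyme for food, as yeast can rely on invertase in sucrose. Producers then pay for digestion while their neighbours consume the products, and growth of the whole culture may slow or collapse. Your sugar is glucose, which both strains import directly. The mutant needs nothing from the wild type, so the 80:20 inoculum creates no such problem.

1. Gate single cells consistently at both times, using pure samples to place the fluorescence boundary. Correct the counts for dilution and sampled volume.
2. For each culture, calculate R, the mutant count divided by the wild-type count, at the start and the end.
3. Calculate wild-type generations as g = log2(final wild-type density / initial wild-type density).
4. Calculate the selection coefficient per generation as s = ln(Rfinal / Rinitial) / g. A negative value means that the mutant is at a disadvantage.
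5. Apply the same calculation to the labelled versus unlabelled wild type. Subtract that coefficient to remove the effect of the marker.
6. Report the corrected mean and its confidence interval, including uncertainty in the marker control. Treat cultures as the replicates, rather than individual cytometer events.

Check the answer against your single-strain curves, whose exponential slopes should tell a consistent story. Expect little difference, since high glucose represses production of secreted invertase anyway. Ten hours covers only a few generations, so an interval spanning zero means that you detected no difference at that precision.

Describe the result as fitness during exponential growth on glucose. It does not predict behaviour on sucrose. Evidence on shared digestion is mixed, with mixtures yielding less than, as much as or more than pure producers. A later sucrose project should check this across ratios and sugar concentrations, taking each culture to its plateau. Your present data are ready to analyse.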